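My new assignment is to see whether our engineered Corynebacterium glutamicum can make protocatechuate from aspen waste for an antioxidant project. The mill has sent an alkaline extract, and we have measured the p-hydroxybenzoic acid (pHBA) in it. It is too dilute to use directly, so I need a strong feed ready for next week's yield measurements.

I need to count the cations that come with my substrate. Simply extracting at pH 2 and drying down could collect enough other acids to quadruple the ammonia needed, making the concentrate inhibitory. I will use ethyl acetate at pH 5.5, wash the pHBA back out with repeated portions of plain water, and concentrate those washes. On neutralizing, I will divide moles of ammonium by moles of pHBA, aiming near one and repurifying if it is much higher. Neither recovery nor tolerance is established for this system, so I will assay both phases and test conversion at increasing ammonium levels.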